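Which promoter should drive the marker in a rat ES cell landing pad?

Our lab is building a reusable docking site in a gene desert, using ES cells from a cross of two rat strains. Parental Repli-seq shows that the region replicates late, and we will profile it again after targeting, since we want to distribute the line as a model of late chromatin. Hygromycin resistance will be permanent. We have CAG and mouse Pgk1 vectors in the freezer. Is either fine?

I would get human PGK instead. Both of your promoters can pull a late domain earlier in mouse ES cells, CAG more strongly, so you could get healthy resistant colonies while losing the property you wanted. Human PGK supports hygromycin selection and rarely moves timing. Confirm its species by sequence, since maps often just say "PGK".

That advantage depends on a short, terminated transcript. Even human PGK can advance timing when it drives a long gene, so check what lies downstream.

This ranking rests on limited mouse evidence and may not hold in rat. Treat your empty, heterozygous pad as the test. From replicate cultures, obtain each allele's log2(early/late) in 50-kb windows and compute:

advance = (pad allele − homolog) − (the same difference before targeting)

You want nothing beyond replicate scatter, either window by window or across the domain. Confirm a null with multi-fraction Repli-seq, which better resolves very late regions. Also sequence nascent RNA by allele, with and without cargo, to detect transcription past the polyA signal. Rebuild a pad that shifts.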